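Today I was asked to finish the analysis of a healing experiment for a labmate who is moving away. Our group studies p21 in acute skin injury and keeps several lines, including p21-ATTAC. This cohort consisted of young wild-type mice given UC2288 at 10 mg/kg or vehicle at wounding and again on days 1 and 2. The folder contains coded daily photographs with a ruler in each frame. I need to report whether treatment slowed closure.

My first thought is whether I need the breeding records. They matter when AP20187 has to kill cells through the ATTAC transgene, because a single dose can work in homozygotes yet leave heterozygotes healing normally. These mice, though, are wild type and received a p21 inhibitor. No transgene is involved, so copy number cannot affect the answer, and the ordinary analysis will do.

Treatment also began at injury, so it covered the period when p21 matters most, starting with its production from stored mRNA in the first few hours.

I will set the scale from each ruler, trace the wounds while they are still coded, and divide every area by that wound's starting area. Then I will compare treated and vehicle mice across days 1–3, accounting for repeated measurements, and show the full curves too.

Published experience with p21 in wounds is mixed, so I will check the size and direction of the effect in our own data and report it with a confidence interval.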